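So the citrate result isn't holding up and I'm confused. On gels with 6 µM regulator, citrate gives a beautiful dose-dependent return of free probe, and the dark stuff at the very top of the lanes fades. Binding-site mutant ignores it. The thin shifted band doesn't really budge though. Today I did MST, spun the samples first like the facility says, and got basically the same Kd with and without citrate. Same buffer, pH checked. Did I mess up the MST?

Your MST is probably fine. My best bet is that citrate is reducing aggregation in the gel samples. The dark material at the top is likely to be probe trapped in protein aggregates, and as that fades, free probe returns. The thin band is probably the real complex, and it ignores citrate, just as the MST does. Spinning would have removed the large aggregates before you measured.

The mutant doesn't rule this out. If you changed the citrate pocket, citrate may really bind and keep the wild type soluble without altering its DNA affinity, or the mutant may simply aggregate differently. If you changed the DNA site, that probe may just get trapped differently. Compare the material at the top of those lanes.

On your existing gels, measure free probe, thin band, smear and wells separately. Divide each by the total in the DNA-only lane, since normalising within lanes hides lost precipitate. True release should come at the expense of the thin band.

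To test solubility, make up your 6 µM reactions with and without citrate, including the mutant. Keep some of each, spin the rest for 10 minutes at top speed, and run unspun samples and supernatants side by side. Check supernatants and pellets by SDS-PAGE too. If spinning removes the dark material and citrate keeps protein out of the pellet, you have your explanation. Citrate also adds considerable ionic strength and chelates metals, so include NaCl at about six times the citrate concentration, isocitrate as a related anion, and extra magnesium if your buffer contains it.

Then repeat the gel with freshly spun protein, titrating from about tenfold below to tenfold above the MST Kd, or until the wells darken. Adding 0.05% Tween 20 may help. A real effector should move the midpoint for the discrete band. In the MST data, just check that the traces are smooth and the labelled partner is below the Kd, since too much can hide an affinity change. If spinning removes much material, your nominal concentrations are wrong, so repeat the MST with less protein or adjusted salt or detergent.

If both methods show no change, citrate doesn't control binding to this DNA under these conditions, though it could still act through other sites or partner proteins in cells. A thermal shift assay or ITC on wild-type and pocket-mutant protein would tell you whether it binds at all.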